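Reserpine is meant to reveal bacterial drug pumps by blocking them and restoring antibiotic sensitivity. At the customary dose, however, it slows Mycoplasma hyopneumoniae growth by itself, which can suggest pumping where there is none.

Pyridine recovers heme from yeast to show how much they have reduced. Concentrated pyridine inflates the answer, probably because injured cells leak reducing compounds. Either reagent can thus produce the expected signal by harming its subject.

**Exercise**

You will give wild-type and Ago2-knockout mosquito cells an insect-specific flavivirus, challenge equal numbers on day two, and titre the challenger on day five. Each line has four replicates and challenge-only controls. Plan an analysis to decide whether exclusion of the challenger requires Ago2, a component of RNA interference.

**Solution**

The cells must withstand one treatment to report on another, and any failure will count as inhibition. The first virus is your reserpine or pyridine. Usually mild, it can devastate cells lacking RNA interference, probably lowering challenger titres regardless of exclusion. A knockout that had lost the mechanism could appear to retain it.

Make the analysis conditional on health. Follow wells given only the first virus through day five by microscopy and MTT assay, calculating viability within each line as 100 × infected/mock. Report this beside exclusion, log10(challenge-only titre/pre-infected titre). Equal starting numbers and equal control titres cannot rule out later damage. Compare the lines only if they remain similarly healthy. Otherwise enter "unresolved", even where strong suppression invites "Ago2 not required".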